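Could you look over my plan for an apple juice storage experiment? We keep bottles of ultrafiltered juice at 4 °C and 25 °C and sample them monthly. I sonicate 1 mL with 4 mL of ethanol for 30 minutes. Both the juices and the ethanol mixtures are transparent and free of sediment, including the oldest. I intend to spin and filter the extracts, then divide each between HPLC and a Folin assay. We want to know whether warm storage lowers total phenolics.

Your plan is suitable. The order of operations becomes a concern when an extract contains pulp or haze, because removing those solids can also remove compounds that would have reacted. Such extracts should go through the colour reaction before being filtered. Your juice is ultrafiltered, however, and nothing separates during storage or on adding ethanol. There is no suspended fraction to lose, so go ahead as you intended.

1. Take separate bottles for each temperature and date, so that your replicates reflect variation between bottles. Extract them all under the same conditions.

2. Spin and filter the extracts by your routine procedure. Set aside the HPLC portion, which needs filtering in any case to protect the column.

3. Dilute the remainder into the working range of the assay. Prepare gallic acid standards and a reagent blank with a matching ethanol content.

4. Add Folin reagent and then carbonate according to your laboratory's recipe. Give every tube the same development time and temperature, and read at 760 nm.

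5. Subtract the reagent blank and fit the standard line. Calculate gallic acid equivalents as dilution factor × (corrected absorbance − intercept) / slope. Your extraction contributes a factor of five, so a further twofold dilution would make the overall factor ten.

6. Plot the mean and spread against storage time for each temperature, and compare the trends. Run fresh standards each month so that a change in the reagent is not mistaken for a change in the juice.

When you interpret the curves, bear in mind that Folin also detects ascorbate. If the juice contains added vitamin C, its decay could lower the result without any loss of phenolics. Your HPLC measurements will help you judge whether individual phenolic compounds have actually declined.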